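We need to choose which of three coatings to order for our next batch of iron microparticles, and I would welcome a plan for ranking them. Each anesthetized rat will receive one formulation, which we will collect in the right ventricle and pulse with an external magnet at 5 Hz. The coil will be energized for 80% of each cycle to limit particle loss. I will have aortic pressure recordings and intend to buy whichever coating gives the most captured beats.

Change the duty cycle to 20% before ranking anything. Your setting leaves 40 ms gaps, which nearly abolish capture in rats at this frequency even while enough particles are present. You could end up choosing among three counts close to zero.

Match particle size, dose and magnet position across groups, and collect under steady current. Then use square pulses, 40 ms on and 160 ms off. Make sure the current falls to zero, with a low-coercivity core so that the field also disappears. Count synchronized pressure beats from the first pulse, because particles will wash out and capture usually lasts just 4–20 seconds.

To check the timing with your coated particles, run the 80% program in a pilot animal and switch to 20% without reinjecting. A gain settles it. If both fail, check loading, alignment and field. Any other result needs separate, freshly loaded animals, as fading disadvantages the later program.

Randomize rats to coatings, treat each rat as one replicate, and base your order on captured beats at 20% duty.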